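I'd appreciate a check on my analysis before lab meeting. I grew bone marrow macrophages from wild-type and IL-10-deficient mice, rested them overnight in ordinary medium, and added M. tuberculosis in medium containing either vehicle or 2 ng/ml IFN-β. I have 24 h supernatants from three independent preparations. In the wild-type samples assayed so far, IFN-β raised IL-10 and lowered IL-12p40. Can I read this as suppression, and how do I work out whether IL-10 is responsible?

The usual reading is that IFN-β induces IL-10, which then suppresses IL-12p40. Its flaw is that it fails after long pretreatment: macrophages exposed 8–12 h before infection can make more p40 and TNF-α even while IL-10 rises. Your IFN-β arrived in the same medium as the bacteria, after a rest in ordinary medium. There was no pretreatment, so the usual reading applies and you can proceed.

1. Finish the p40 assays, keeping each preparation's treated and vehicle samples on the same ELISA plate. The IL-10-deficient samples may need more dilution to fall within the standard curve.

2. Average the technical replicates. For each genotype in each preparation, divide p40 with IFN-β by p40 with vehicle, using infected wells for both. Percent suppression is 100 × (1 − ratio).

3. Compare those ratios between genotypes. Losing IL-10 raises baseline p40, so a drop expressed in pg/ml could look large even when proportional suppression is weak. Analyze log ratios with the preparation as the unit of replication, and show all three values with an interval.

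4. Judge how much suppression remains. Expect wild-type cells to lose around two thirds of their p40 and deficient cells to lose much less, perhaps a quarter. That pattern would support a major role for IL-10 alongside a smaller effect that does not require it.

5. Measure TNF-α and IL-1β in the same supernatants. Both should fall in treated wild-type cells, which gives you a useful consistency check.

At lab meeting, describe the result as suppression of IL-12p40 by IFN-β added at infection, and call it largely IL-10-dependent if the ratios bear that out. Keep the claim to p40, since this assay does not establish bioactive p70. You do not need a series of pretreatment times to support that conclusion.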